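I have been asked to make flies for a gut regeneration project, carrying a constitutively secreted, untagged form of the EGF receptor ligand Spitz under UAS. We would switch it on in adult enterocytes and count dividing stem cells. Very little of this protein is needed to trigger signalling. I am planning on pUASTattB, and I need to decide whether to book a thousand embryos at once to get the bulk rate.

A ligand this potent reminds me of the fly Wnts. Several of those, untagged in pUASTattB, can kill injected animals before adulthood with no Gal4 anywhere, and once that happens, scaling up is as useless as cooling or diluting the DNA. Even for Wg it depends on the lab, as some recover perfectly functional lines. Spitz could well be fine, but I should find out before paying for a thousand embryos.

All seven Wnts can be established with pJFRC81-Insulated-GGA at ZH-86Fb. Expecting the same benefit for Spitz is an extrapolation on my part, though a cheap one while nothing is cloned.

I need numbers of larvae, pupae, adults and founders, set against an innocuous insert in the same vector and site. If Spitz shows many more late deaths and no founders, I'll redesign, perhaps gambling on an FLP-removable stop cassette. If lines come through, I'll check homozygotes and compare driven with undriven expression.

I'll pass on the bulk rate and book 250 embryos each for insulated Spitz and insulated mCherry.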